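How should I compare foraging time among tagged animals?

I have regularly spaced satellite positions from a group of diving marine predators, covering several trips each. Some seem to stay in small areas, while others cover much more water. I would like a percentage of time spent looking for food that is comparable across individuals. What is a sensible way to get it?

Tracks like these are laid down as animals commute, cast around promising areas and work individual patches. The middle activity produces intermediate speeds and turns. A pooled two-state hidden Markov model has to divide it between search and transit, so your wide-ranging animals may lose much of their search time while others lose almost none. Separate fits will not rescue you, because each still allows one search scale and the states become harder to compare.

Set non-diving and poorly located intervals as known states. Fit shared two-state and three-state movement models, using gamma step lengths and wrapped Cauchy angles centred on zero, from roughly 25 starting points. In order of increasing step length and straightness, the three states are focused search, broad search and transit.

Plot the decoded tracks together, giving them more weight than BIC. Does meandering "transit" become coherent broad search? If so, sum both search states and see whether your animals still differ. Otherwise, stay with two. Broad search may include slow travel, so confirming feeding takes video or accelerometers.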